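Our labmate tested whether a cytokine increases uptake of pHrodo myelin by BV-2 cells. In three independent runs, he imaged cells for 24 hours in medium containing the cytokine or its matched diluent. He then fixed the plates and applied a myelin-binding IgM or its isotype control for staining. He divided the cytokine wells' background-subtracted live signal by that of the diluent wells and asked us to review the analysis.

Dividing treatment by control is the standard analysis, and it misleads when the control itself lowers basal uptake. An isotype IgM can do that to living microglia, making an inactive treatment look stimulatory unless it is judged against vehicle.

In this experiment, both IgMs arrived after imaging and fixation, so neither could have affected uptake. His denominator is already vehicle. He should keep the analysis, estimate a confidence interval from the three log ratios, and report increased uptake if the back-transformed interval lies above 1.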